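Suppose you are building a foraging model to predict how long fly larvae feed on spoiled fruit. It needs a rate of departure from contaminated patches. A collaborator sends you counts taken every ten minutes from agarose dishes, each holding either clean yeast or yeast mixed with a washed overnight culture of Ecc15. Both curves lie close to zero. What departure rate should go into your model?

You should not take one from these curves. The fit would be precise, and your model would predict that larvae feed straight through contamination, but the dishes may never have contained the signal to leave.

Think about the bacteria. After a night in culture they are in stationary phase, and they seem to need renewed metabolism to make their aversive cues, which remain unidentified. Yeast paste over agarose does not bring the response out. Put that same paste over nutrient agar and, at a high dose, you can expect most larvae to leave within a few hours.

So ask for new counts. Have your collaborator divide one mixture between LB agar and agarose, rest the patches for half an hour at room temperature, and follow larvae in darkness for at least 2.5 hours. Clean yeast, heat-killed cells and harmless E. coli on LB should all hold their larvae. Then fit each substrate separately and label each rate accordingly. Before applying either rate to fruit, measure departure on fruit itself.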